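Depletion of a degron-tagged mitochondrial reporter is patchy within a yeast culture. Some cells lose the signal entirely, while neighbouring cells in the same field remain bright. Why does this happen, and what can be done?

My best bet is that the cells differ in how much protease they make, especially if it is expressed from a plasmid. Copy number varies widely with 2-micron vectors, and even CEN cultures contain plasmid-free cells under selection. Integrating the protease cassette is the most reliable fix. Meanwhile, use fresh transformants and maintain selection.

If you use mf-Lon in an ade2 strain, degradation starts only as adenine runs low and growth slows, so an early sample may catch cells partway through. Image after 16 to 18 hours in synthetic medium with 19 mg/L adenine, without diluting back.

If the protease is inducible, uneven induction comes next. GAL promoters can respond in an all-or-none way when galactose is low or glucose lingers. Pregrow in 2% raffinose, add 2% galactose in early log phase, and sample at 0, 3, 6 and 24 hours. A beta-estradiol system is a good alternative when you need to keep the carbon source constant.

The culture could also be genetically mixed, with some cells having lost the degron or a working protease. Restreak and examine four to six colonies. Uniform behaviour within each clone points to a mixed stock, whereas patchiness that returns in every clone points to variable expression or physiology. Compare them at the same growth stage, after adenine runs out for mf-Lon in ade2 cells.

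Check the dark cells too, because they may have lost a reporter plasmid or become petite, which weakens import of both reporter and protease. If the no-protease control is also patchy, integrate the reporter and start from a colony that grows on glycerol.

The quickest way to separate these is to image that control, then plate about 200 cells from the patchy culture on YPD and replica plate onto selective and glycerol media. A fraction lacking the protease plasmid that roughly matches the bright fraction strongly suggests plasmid loss. If patchiness survives integration and recloning, sort bright and dark cells and blot each for the protease.

For the next experiment, include a matrix-targeted red protein without a degron and score the green-to-red ratio per cell, excluding the vacuole, where ade2 pigment fluoresces red. This controls for import and mitochondrial content, and reveals escapers that a western would average away.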